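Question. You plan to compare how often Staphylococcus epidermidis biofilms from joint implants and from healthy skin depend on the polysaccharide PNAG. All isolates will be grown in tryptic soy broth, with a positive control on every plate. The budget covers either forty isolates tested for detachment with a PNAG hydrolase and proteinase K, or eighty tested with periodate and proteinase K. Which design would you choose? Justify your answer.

Model answer. Both designs count a component as unnecessary whenever the structure outlasts an attack on it. That is safe only if the attack reliably stops the component from working. A reaction that changes a polymer's subunits while leaving them joined may not, and the resulting false negatives are a bias that no increase in sample size removes.

In the larger design, periodate may leave PNAG-dependent biofilms attached, probably because it opens sugar rings without dividing the chain. Those that also need protein would be filed as simply proteinaceous. If they were commoner in one collection, a difference between implants and skin could be created or concealed. No correction factor is available, because laboratories obtain different results and some observe no resistance at all.

I would choose the forty. Periodate resistance does not demonstrate PNAG independence, even when the protease works and the plate's control detaches. I would apply the hydrolase, dispersin B, at 20 µg/ml for 30 minutes at 30°C, and proteinase K to separate wells at 100 µg/ml for two hours at 37°C, each with a buffer control. On a subset, I would add periodate and an anti-PNAG blot to check whether resistant producers occur in these collections. Every biofilm removed by dispersin B would count as PNAG-dependent, with those removed by both enzymes recorded as mixed.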